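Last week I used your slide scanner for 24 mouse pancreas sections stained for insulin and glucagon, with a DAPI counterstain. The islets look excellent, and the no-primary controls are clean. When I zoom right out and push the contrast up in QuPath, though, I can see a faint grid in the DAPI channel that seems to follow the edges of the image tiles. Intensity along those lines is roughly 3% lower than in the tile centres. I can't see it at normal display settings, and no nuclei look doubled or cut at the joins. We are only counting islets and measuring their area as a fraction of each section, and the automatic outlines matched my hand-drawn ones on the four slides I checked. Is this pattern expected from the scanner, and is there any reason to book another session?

Yes, that pattern is expected, and there's no reason to book another session. Illumination falls off slightly towards the edges of each field, so stitched scans often retain a faint grid even after shading correction. It tends to show best in DAPI because that channel has signal across the whole section.

A 3% dip is far too small to matter for islet counts or area fraction. Your intact nuclei show that the stitching is good, and the agreement with your hand-drawn outlines validates the measurement itself.

Go ahead and analyse all 24 sections with the same settings. If you use DAPI to define total tissue area, keep that threshold comfortably below the dimmest tissue so the outline runs smoothly across the joins.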